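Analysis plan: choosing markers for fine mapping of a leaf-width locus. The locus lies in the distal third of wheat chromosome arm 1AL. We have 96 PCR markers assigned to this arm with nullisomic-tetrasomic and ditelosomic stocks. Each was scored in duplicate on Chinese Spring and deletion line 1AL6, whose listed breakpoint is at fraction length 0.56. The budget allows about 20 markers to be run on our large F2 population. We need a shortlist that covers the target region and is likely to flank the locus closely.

Build the shortlist from scores on 1AL3 and 1AL1, and discard no marker because it amplifies in 1AL6. Despite its nominal breakpoint, 1AL6 (4511-18) retains some markers from the distal bin, 0.61–1.00. Cytology measures the shortened chromosome, while PCR finds a sequence anywhere in the genome. Keeping only the markers missing from 1AL6 could therefore throw away those closest to the locus. Duplicates and arm controls cannot expose this error.

1. Score all 96 markers on 1AL1 (0.17) and 1AL3 (0.61), with Chinese Spring and the arm controls alongside. Include several known distal markers spread along the region, since a single control may happen to behave as expected.
2. Arrange the scores in the order 1AL1, 1AL6, 1AL3 and check that losses are nested. Anything absent from a line with a longer remaining arm must be absent from all lines with shorter ones.
3. Repeat conflicting reactions. If a line reproducibly breaks the order for several markers, drop its breakpoint as a boundary and check its records for other aberrations.
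4. Assign markers present in both 1AL1 and 1AL3 to the interval from the centromere to 0.17. Assign those present in 1AL3 but not 1AL1 to 0.17–0.61, and those absent from both to 0.61–1.00.
5. Choose the 20 from the whole distal bin, favoring markers that distinguish the parents. Check their placement against linkage or syntenic order, expecting broad agreement, and use that order to space them.

Until 1AL3 has been scored, markers absent from 1AL6 can go forward as probably distal, although they should not be treated as a contiguous block. Those that amplify remain candidates under the label "1AL, bin unresolved".

The evidence on 1AL6 is limited, and neither the error rate nor the behavior of other seed lots is established. Step 2 will test our own stock.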